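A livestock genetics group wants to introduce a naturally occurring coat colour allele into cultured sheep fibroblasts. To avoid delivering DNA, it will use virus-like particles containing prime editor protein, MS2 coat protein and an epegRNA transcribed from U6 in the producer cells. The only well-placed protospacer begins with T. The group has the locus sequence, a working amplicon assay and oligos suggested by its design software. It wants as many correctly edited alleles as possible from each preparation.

**Question 1. What should the group inspect before ordering the oligos, and why?**

It should count the spacer nucleotides. Software often adds a leading G to favour U6 transcription, turning 20 into 21. At some targets this makes particle-delivered editing around three to five times lower. Particles supply little editor for little time, and epegRNAs, which bind Cas9 relatively weakly, tend to limit activity. The protruding G probably reduces loading further and may delay opening and nicking of the DNA. The fibroblasts cannot make up the shortfall as they might with a plasmid.

**Question 2. What should it build?**

The first choice is the unaltered 20-mer immediately upstream of the PAM, with its T retained. A useful second is G joined to positions 2–20. Had the protospacer begun with G, the unaltered version would have sufficed. The finished plasmids must be checked for any G contributed by the backbone or overhang. Each guide should carry one MS2 hairpin in scaffold stem-loop 2, because additional copies can lower editing, and nearby silent substitutions where possible to escape mismatch repair.

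**Question 3. How should it choose a design and troubleshoot it?**

The evidence comes from only a few cultured-cell targets, so the sheep locus needs its own test. The group should produce and concentrate both short versions and the extended one in parallel, apply a replicated series of matched particle doses, and sequence after roughly three days. Efficiency equals indel-free, correctly edited reads divided by all aligned reads. Comparisons belong below saturation, since a plateau conceals differences.

If all versions perform badly, test wells can receive guide plasmid or editor plasmid the day before treatment. Rescue by guide alone identifies guide supply as the constraint. RT-qPCR with primers spanning the spacer and 3′ extension, normalized to capsid ELISA particle counts, then shows how much guide was packaged.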